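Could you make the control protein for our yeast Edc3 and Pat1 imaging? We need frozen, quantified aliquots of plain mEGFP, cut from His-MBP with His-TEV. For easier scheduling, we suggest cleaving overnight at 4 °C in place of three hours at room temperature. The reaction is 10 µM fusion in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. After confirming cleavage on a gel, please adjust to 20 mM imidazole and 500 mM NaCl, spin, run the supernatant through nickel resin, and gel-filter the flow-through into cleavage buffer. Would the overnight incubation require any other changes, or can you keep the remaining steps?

The cleavage gel will show how much fusion has become separate His-MBP and mEGFP, while what you need is soluble, fluorescent, monomeric mEGFP at a known concentration. Between those lie sufficient cutting, survival of the product during incubation, and removal of everything else. The new schedule could affect only the first two directly.

TEV works more slowly at 4 °C, typically by a factor of a few, but an overnight incubation gives it roughly five times as long. Comparable cleavage is therefore a reasonable expectation. It has not been shown for this batch, but your existing gel tests exactly that before purification begins. A little uncut fusion would only cost yield, because it retains its His tag and stays on the nickel. The 0.5 mM TCEP is stable enough to keep the protease reduced overnight, and pH 7.5 with 150 mM NaCl suits the enzyme. The higher salt is added after cleavage, so it cannot slow the reaction.

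Cold incubation and loss of MBP could be a concern for proteins prone to condensation, such as Edc3 or Pat1, which might form droplets and disappear in the spin. This construct contains neither. Plain mEGFP is highly soluble, carries a mutation that suppresses dimerization, and at 10 µM is only about 0.3 mg/mL. Its compact fold resists stray proteolysis, and the cold further limits that risk. Chromophore maturation is slower in the cold, but should be largely complete by the time the fusion has been expressed and purified.

The later steps also behave the same after either incubation. Nickel resin tolerates this much TCEP, and 20 mM imidazole with 500 mM NaCl discourages nonspecific retention of mEGFP while allowing His-MBP and His-TEV to bind. Gel filtration then removes aggregates and imidazole and restores the lower salt, so those additions will not carry into your imaging. No other changes are needed. We will cleave overnight at 4 °C, keep the remaining steps as written, and supply quantified, frozen aliquots.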